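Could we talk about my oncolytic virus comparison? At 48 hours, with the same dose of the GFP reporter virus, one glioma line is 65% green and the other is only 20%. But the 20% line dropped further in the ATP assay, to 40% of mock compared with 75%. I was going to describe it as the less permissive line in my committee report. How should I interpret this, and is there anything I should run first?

I wouldn't call it less permissive yet. It may be more sensitive, with infected cells dying and detaching or losing GFP before you count them. Alternatively, an interferon response could be restricting spread while arresting or killing uninfected neighbours, since ATP also falls with slower growth.

I'd run these, in order:

1. Follow GFP, cell number and a dead-cell dye at 8, 16, 24 and 48 hours, including floaters. Early green cells that then die support rapid killing. If your virus fuses cells, also look for GFP-negative clusters of nuclei, which may be dying syncytia that you scored as uninfected.

2. Titre virus output at 2, 24 and 48 hours after washing off the inoculum. This is the direct test of permissiveness.

3. If yields are low, add ruxolitinib at 1 µM to test interferon restriction, and UV-inactivated virus to test killing without replication.

For now, write that the line showed "fewer GFP-positive cells but greater loss of ATP signal at 48 hours."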